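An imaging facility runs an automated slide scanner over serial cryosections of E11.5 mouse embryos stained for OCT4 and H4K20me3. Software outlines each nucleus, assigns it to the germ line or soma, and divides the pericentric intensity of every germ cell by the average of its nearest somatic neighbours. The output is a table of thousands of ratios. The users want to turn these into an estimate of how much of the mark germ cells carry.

Before scanning, post-fix the PBS-washed sections for 30 minutes at 37 °C, reasonably with 4% paraformaldehyde, then rinse and stain. The reason follows from what a ratio contains.

Background-subtracted intensity is roughly I = k × a × M, where k is the instrument response, M is the amount of mark, and a is the fraction detectable after preparation. Dividing germ cell by somatic intensity gives

R = (a_germ / a_soma) × (M_germ / M_soma).

The instrument term cancels, but detectability cancels only if it is equal in both cell types. After routine fixation at E11.5, a_germ can approach zero while a_soma stays normal. R then suggests loss, however many nuclei are averaged. Additional fixation preserves germ cell signal, whereas citrate retrieval alone does not prevent the false negative in paraffin. Altered epitope availability is only a suspected explanation.

Equal detectability is still not guaranteed. Scan a slide post-fixed for ten minutes at room temperature to test whether R depends on fixation, and remeasure R in drying-down spreads of fresh nuclei. Accept only differences that the spreads and fully post-fixed sections share.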